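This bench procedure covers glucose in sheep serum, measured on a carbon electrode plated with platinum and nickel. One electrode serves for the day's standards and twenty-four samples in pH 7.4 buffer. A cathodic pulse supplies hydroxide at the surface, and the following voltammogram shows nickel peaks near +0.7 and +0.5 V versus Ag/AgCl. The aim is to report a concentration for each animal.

1. Without stirring, apply −0.9 V for 20 s. Immediately scan from 0 to +0.8 V and back at 50 mV/s, before the hydroxide disperses.
2. **Hold −0.2 V for 60 s before replacing the solution.** Otherwise, later samples read low despite the −0.9 V pulse. The hold probably frees gluconate from nickel, the metal that oxidizes glucose. Do not borrow platinum's oxidative cleaning, since even 0 to +0.2 V worsens reuse.
3. Before calibration, complete five such cycles in fresh buffer to lower the background.
4. Calibrate with R = |anodic current near +0.7 V / cathodic current near +0.5 V|. This extends the linear range but raises the detection limit, so determine both.
5. Dilute serum fivefold in buffer and multiply results by five, because neat serum reads severalfold low.
6. Verify the hold, which rests on limited evidence. Repeat the top standard on separate electrodes with no hold and with holds around −0.2 V. Choose the least drift, watching raw currents because R can conceal lost sites. Confirm clean blanks and spike recovery.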